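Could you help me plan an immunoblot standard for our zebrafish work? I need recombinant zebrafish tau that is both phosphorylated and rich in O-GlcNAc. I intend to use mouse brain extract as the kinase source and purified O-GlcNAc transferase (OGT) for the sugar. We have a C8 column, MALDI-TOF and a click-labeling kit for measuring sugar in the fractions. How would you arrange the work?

Plan provisionally to enrich before the extract goes in. OGT modifies tau incompletely, and saving the column for last may leave you unable to pick out richer material. With full-length S262A tau in vitro, C8 enriches the unphosphorylated glycoprotein, but limited evidence shows no enrichment by MALDI-TOF after even four or five phosphates. Heavy ERK2 pretreatment does give about 1.4 times the sugar, but don't assume your extract will.

Fish tau needs its own pilot. Glycosylate extract-treated and untreated portions identically, fractionate each, and compare sugar per protein across the fractions by click labeling, which needs no mass resolution.

If both enrich, choose by yield and site pattern. If neither does, another separation or protein ligation is worth trying. If only untreated tau enriches, glycosylate, pool the best fractions, and recycle the rest. Then incubate 10 µM tau with extract for 24 hours, including okadaic acid and 10 µM PUGNAc to protect the sugar.

In the S262A protein, sugar hardly shifts total phosphate from extract but cuts S404 phosphorylation by nearly a third. Run the pilot first, and verify your antibodies' sites before adopting the standard.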